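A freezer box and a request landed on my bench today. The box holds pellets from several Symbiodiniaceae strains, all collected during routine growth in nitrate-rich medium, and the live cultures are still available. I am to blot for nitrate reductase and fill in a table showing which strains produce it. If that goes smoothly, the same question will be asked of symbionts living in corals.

A table made straight from those pellets could list perfectly capable strains as negative. Cells accustomed to plentiful nitrate often show little or no nitrate reductase, and I could waste weeks blaming the antibody. I need to catch starved cells just after they meet nitrate again.

The frozen material can be my replete reference. For each strain, three or more exponential cultures will get four days without nitrogen, followed by a baseline sample and a three-way split into 500 μM nitrate, 500 μM ammonium or continued starvation. Darkness blunts induction, so the lamps should deliver about 150 μmol photons per square metre per second. Mixed nitrogen sources are out, since an equal share of ammonium can erase most of the response. I'll collect at three and six hours and extract at once. With so few strains characterised, each of mine deserves a pilot to find a low starting signal and a consistent increase.

My readout is the background-corrected intensity near 110 kDa over that of cytochrome f near 32 kDa. Purified plant enzyme and an induced extract belong on every membrane. When both and the loading control work, I can read a replete blank as probable scarcity. If the plant enzyme fails, the blot needs attention. If only the induced cells fail, I'll check the treatment, the extraction and antibody recognition before scoring that strain. Peptide competition or mass spectrometry will verify the band.

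For the later coral work, feeding stops two weeks ahead. After 24 hours in nitrogen-depleted seawater, I'll add 50 μM nitrate and sample at zero, three and six hours. I expect at most a weak, brief signal, stronger in freshly isolated symbionts, and possibly present without enrichment.

The table's heading should say "protein detected after induction". Transcripts may not move with the protein, and assimilation would take activity assays or isotopes to establish.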